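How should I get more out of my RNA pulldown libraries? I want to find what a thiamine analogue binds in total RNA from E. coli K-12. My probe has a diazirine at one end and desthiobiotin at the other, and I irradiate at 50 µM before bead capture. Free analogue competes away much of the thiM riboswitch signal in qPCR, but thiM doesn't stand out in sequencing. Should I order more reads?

Trusting competition and sequencing deeper is the usual move, but neither removes nonspecific capture. Desthiobiotin or its linker can apparently cling to RNA, and irradiation locks in enough background to conceal a real, competable target.

Remake the probe with a small terminal alkyne in place of the tag. Crosslink, precipitate, and only then click on desthiobiotin azide, accepting that about half the material may go. Call hits against an identically treated diazirine-alkyne lacking the ligand. Few systems have been examined, so confirm by qPCR that thiM gains relative to unrelated transcripts.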